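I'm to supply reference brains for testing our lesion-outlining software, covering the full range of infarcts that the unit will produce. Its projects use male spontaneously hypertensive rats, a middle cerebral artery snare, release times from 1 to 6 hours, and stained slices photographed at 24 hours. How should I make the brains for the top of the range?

My instinct is to leave the snare tied, but that equates the longest deprivation with the greatest injury. Ending a deprivation can be an injury too, and a curve that flattens when rescue stops says nothing about harm that starts later. If that applies here, I would validate the software on too narrow a range, leaving it untested on the unit's biggest, most swollen lesions.

Reasoning alone won't give me the timing or size. What is known for this model is that release at 2 to 4 hours gives about the permanent volume, while release at 6 hours can exceed it by half. The cause is unsettled, and not every laboratory finds it, so I need to check ours.

I'll prepare both permanent and 6-hour brains, confirming reflow by eye and collecting all at 24 hours from occlusion. For reference volumes, I'll subtract surviving ipsilateral area from contralateral hemisphere area, multiply by slice thickness and sum, recording swelling separately. Whichever group proves larger will set the top of the range.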